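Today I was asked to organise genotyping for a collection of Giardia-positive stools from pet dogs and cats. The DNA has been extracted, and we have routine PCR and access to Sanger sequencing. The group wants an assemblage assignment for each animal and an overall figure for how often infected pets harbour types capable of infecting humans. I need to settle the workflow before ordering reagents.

The natural first move is to sequence 18S, confirm with β-giardin and stop when both show C, D or F. That would undercount zoonotic carriage. Each PCR has its own preferences among mixed templates, and these two often overlook B together, without leaving double peaks to warn me.

So I must choose loci for what they can reveal as well as how readily they amplify. I will screen with 18S, covering the 5′ sites that identify F, then attempt β-giardin and glutamate dehydrogenase on everything. The last may work in only a minority, but can uncover otherwise invisible B.

My scoring rule matters most. One dependable A or B result makes an animal positive. A negative requires successful assays capable of finding both within mixtures. Anything short of that stays undetermined, however well the first two loci agree. I will retain every assemblage seen and rerun unexpected findings.

Knowledge of these preferences is thin, so I will challenge our primers with defined DNA blends. My overall figure will read "at least", with the unresolved animals counted next to it.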